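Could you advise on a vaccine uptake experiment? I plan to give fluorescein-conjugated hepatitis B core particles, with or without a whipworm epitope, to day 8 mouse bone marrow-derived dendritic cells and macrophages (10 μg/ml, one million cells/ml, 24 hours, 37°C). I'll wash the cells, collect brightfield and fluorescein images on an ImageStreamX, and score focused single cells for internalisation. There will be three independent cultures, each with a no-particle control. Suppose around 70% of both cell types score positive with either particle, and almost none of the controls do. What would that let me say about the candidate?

You could say that the candidate is readily taken up by mouse bone marrow-derived dendritic cells and macrophages, and that adding the whipworm epitope does not noticeably reduce the proportion of cells taking up the core particles under these conditions.

Particles stuck to the outside of a cell also fluoresce, but to explain your result they would have to be scored as internal in most cells. Imaging addresses this, because internalisation scoring asks whether the signal lies inside a mask drawn in from the brightfield cell edge, and surface binding mainly gives a rim. An occasional cluster above or below a cell may project onto its interior, but that is very unlikely to account for 70% of washed, focused cells. These are also highly endocytic cells given 24 hours at 37°C, ample time to ingest what binds. Acidic endosomes dim fluorescein, which would tend to make you underestimate uptake. The nearly negative controls show that autofluorescence is not supplying the signal.

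Report the percentage for each of the three cultures, with representative images. Similar values with both particles indicate that the carrier is sufficient for uptake at this dose and time. The result supports the candidate as a way of delivering the epitope into antigen-presenting cells, and justifies moving on to test presentation and immune responses.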